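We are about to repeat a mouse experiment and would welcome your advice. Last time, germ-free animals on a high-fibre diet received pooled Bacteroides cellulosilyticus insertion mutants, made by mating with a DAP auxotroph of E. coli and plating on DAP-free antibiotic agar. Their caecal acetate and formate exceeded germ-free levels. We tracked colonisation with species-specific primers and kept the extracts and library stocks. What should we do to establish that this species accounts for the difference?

Repeating with the same stock could repeat a hidden co-colonisation. The mating donor can survive on DAP-free antibiotic agar and be harvested with the mutants. It produces both acids, and your primers are blind to it. There is little evidence on how common this is, so test your own material.

Begin with the old extracts. Obtain shotgun taxonomic profiles, running germ-free DNA, extraction blanks and donor-spiked DNA in parallel. Follow up E. coli reads with donor-specific markers and, where material permits, culture.

Before dosing again, spread the actual outgrown inoculum on aerobic plates with and without DAP. No colonies from 10⁸ library cells puts the culturable donor fraction below about 3 in 10⁸, with 95% confidence. If donor grows, add an independent counterselection, such as gentamicin if your donor is sensitive, then recheck purity and insertion diversity.

Screen the new mice too, however clean the dose looks. If the first cohort carried donor, describe it as a mixed exposure. Credit B. cellulosilyticus with the differences that recur in verified donor-free animals.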